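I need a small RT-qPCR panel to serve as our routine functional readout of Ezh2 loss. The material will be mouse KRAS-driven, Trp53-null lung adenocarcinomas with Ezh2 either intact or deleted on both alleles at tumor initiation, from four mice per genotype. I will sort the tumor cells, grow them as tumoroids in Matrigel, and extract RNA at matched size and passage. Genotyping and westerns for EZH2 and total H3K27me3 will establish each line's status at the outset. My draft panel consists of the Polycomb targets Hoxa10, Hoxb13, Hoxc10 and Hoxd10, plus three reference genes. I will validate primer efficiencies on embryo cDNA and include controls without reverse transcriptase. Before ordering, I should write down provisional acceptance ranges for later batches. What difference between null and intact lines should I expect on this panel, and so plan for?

An acceptance range needs a reproducible amount of transcript, and removing a repressor only permits transcription. So how likely are these four genes to switch on in lung tumor cells?

The technical sources of confusion look small. Sorting limits stromal RNA, matching size and passage limits culture differences, and genotyping with westerns will catch tumors that escaped deletion. Controls without reverse transcriptase cover genomic DNA. Embryo cDNA will show that the primers work, though it cannot show that my tumoroids have anything for them to amplify.

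My choice of genes worries me more. All four are posterior Hox genes, normally active in places such as the caudal trunk, limbs and urogenital tract. Lung epithelium comes from foregut and has kept them silent since early development, so it may lack the activators they need. Hox clusters are also among the most heavily repressed Polycomb domains. EZH1 can maintain some H3K27me3 at such sites even when a western shows a large global loss, and PRC1 or DNA methylation can help preserve silence. Because the four genes share these obstacles, they amount to nearly the same bet made four times.

A truly null line could therefore give the same late or absent amplification as an intact one. Fold changes calculated from cycles beyond about 35 would mostly reflect sampling noise, and a rule demanding tenfold induction would reject good batches. Conversely, an individual tumor can activate a Hox gene during its own evolution with Ezh2 intact. With four mice per genotype, one such line could distort the comparison.

I will plan for no dependable separation on this panel, with most targets near the detection limit in both genotypes and perhaps strong expression in scattered lines. I am only moderately sure, since some of these genes may respond, but I cannot justify writing down a required increase. Before ordering, I will sequence RNA from the eight verified lines, choose Polycomb targets that separate every null from every intact line, and set ranges from their qPCR values.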